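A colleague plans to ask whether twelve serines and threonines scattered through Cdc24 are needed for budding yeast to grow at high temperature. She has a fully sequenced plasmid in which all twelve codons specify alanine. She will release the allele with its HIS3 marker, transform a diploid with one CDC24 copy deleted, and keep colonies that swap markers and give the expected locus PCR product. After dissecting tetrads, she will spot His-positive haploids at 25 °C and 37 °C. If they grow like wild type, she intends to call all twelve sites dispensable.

A quick verdict of "all twelve are dispensable" could include sites that were never mutated in the cells on the plate. When a CDC24 allele with dispersed substitutions is integrated into a heterozygous deletion diploid, it can replace the marker and pass locus PCR, yet yield haploids that are wild type at one or both of the two sites closest to the 5′ end. The downstream changes stay in place.

Her plan has no check that would reveal this. The marker swap and PCR locate HIS3, and the plasmid sequence describes the DNA before transformation. I would amend the plan as follows.

1. Transform, screen and dissect as proposed, treating the selected haploids as candidates.
2. Prepare genomic DNA from every haploid destined for the spot test.
3. Amplify and sequence the entire allele, and compare it with the input construct at all twelve codons. Position alone will not tell her which changes a strain has.
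4. Use haploids with all twelve alanines for the temperature comparison. In any other strain, record each site that reads as wild type as untested.

She should not take a missing substitution as a sign that the cells need that site. A plasmid-borne CDC24 allele built to include both of the substitutions known to go missing supports normal growth.

If her integrants keep coming back incomplete, a centromeric plasmid carrying the full allele is a workable alternative. She would transform the heterozygous diploid, sporulate it, and recover haploids with both the deletion and the plasmid. That route has not been shown to retain substitutions better, so those haploids need the same sequencing. Because it gives up the native locus and a fixed copy number, her control should then be wild-type CDC24 on the same vector.

I would approve the spot test for every strain whose own sequence shows all twelve changes.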